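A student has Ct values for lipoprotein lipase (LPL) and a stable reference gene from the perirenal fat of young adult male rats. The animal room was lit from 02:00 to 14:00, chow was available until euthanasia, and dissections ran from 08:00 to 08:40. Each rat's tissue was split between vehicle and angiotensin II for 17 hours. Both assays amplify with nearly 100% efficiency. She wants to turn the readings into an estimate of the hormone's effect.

These readings arise in two stages, as the tissue first responds and PCR then amplifies its transcripts.

The first stage can fail when donors are fasted, or when fat is removed at lights-on or mid-dark, probably for lack of phospholipase C β4. Here the lights came on at 02:00, so 08:00 was six hours into the light phase, and the rats were fed. Although the daily pattern is only roughly known, these are the recommended conditions. The ordinary calculation applies.

In the second stage, product doubles each cycle, so starting abundance is proportional to 2^(−Ct). LPL relative to the reference is therefore proportional to 2^(−ΔCt), where ΔCt = LPL Ct − reference Ct. Dividing the treated ratio by the vehicle ratio cancels the constant and gives fold change = 2^(−ΔΔCt), where ΔΔCt = treated ΔCt − vehicle ΔCt. One extra cycle thus means half as much LPL mRNA.

She should calculate ΔΔCt for each rat, find the mean and its t-based confidence interval, and convert these to fold changes.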